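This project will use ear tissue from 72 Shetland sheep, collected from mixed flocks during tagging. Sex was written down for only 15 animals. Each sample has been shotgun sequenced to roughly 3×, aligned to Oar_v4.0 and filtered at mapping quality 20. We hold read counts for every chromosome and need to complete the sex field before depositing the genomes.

The customary rule calls females when the X-to-autosome coverage ratio (Rx) is confidently above 0.80, but it would leave most of our ewes unassigned. On this assembly, ewes fall near 0.74 and rams near 0.42, and extra sequencing will not lift them. We will therefore take our cutoffs from the observed clusters.

For each animal, we will calculate reads per base for every chromosome and divide the X value by each of the 26 autosomal values. Rx is the mean of those ratios, and SE is their standard deviation divided by √26.

After confirming two modes on a plot, we will locate them by k-means with k = 2, treating the upper one as XX. Our starting rules will be XX for Rx − 1.96 × SE > 0.65 and XY for Rx + 1.96 × SE < 0.50, adjusted if needed so that both cutoffs lie in the gap. Other animals will remain undetermined.

Because these starting values lack independent validation, we will check the calls against the 15 recorded sexes.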